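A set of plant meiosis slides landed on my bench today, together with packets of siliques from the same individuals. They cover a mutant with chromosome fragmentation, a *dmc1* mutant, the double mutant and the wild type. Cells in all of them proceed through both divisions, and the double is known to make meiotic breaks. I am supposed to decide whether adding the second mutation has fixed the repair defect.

A broken chromatid can look unbroken for as long as it stays attached to its sister. Cohesion is the probable reason, though that is not established. Counting clean univalents could therefore make me announce a rescue that never happened. I will judge by anaphase II to early telophase II, finding some 50 cells per genotype across several plants and tallying their fragments. I will also count seeds per silique. Restored repair means that both measures come close to *dmc1* alone. Widespread late fragments mean the defect persists, however good meiosis I looks.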